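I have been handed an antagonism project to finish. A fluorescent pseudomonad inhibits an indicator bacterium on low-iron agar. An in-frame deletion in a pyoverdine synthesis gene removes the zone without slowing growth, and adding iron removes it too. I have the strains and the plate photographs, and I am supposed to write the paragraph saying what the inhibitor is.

My first thought is pyoverdine, but deletion and iron both shut down one pathway. Another antimicrobial that depends on that pathway would vanish too. I need HPLC-checked, purified pyoverdine on the same indicator and agar, at doses spanning what the producer makes, beside iron-saturated and solvent controls. A faint effect won't explain a strong zone. I'll also look across low-iron media and inactive mutants for abundant pyoverdine without inhibition, which would argue that it is insufficient. For now, I can write that inhibition requires the gene and low iron, and that the compound is unidentified.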